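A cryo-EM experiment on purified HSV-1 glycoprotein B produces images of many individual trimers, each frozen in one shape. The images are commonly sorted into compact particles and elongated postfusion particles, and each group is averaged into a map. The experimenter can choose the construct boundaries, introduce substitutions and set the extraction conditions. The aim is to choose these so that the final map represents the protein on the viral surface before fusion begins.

Begin with the states that contribute images. Closed gB has straight central helices. Primed gB has splayed helices that kink near residue 511, with domain II shifted downward. Postfusion gB has straight helices again. Call their particle counts C, I and P.

Both closed and primed particles look compact, so coarse sorting measures (C + I)/(C + I + P). The quantity we want is C/(C + I + P). Eliminating P can raise the first fraction to one even when the second is zero.

Now introduce a central-helix proline such as H516P. It makes a straight helix costly, which probably penalizes both end states while sparing the kinked one. The sample accumulates in I, and apparent stabilization delivers the wrong structure. The procedure follows from this.

1. Leave the helix intact and retain the natural restraints, namely the tethering helix near residues 90–105 and the membrane-proximal region. Use wild-type residues 31–904 after a signal peptide and an N-terminal affinity tag.

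2. Express the protein in human suspension cells and solubilize it in DDM/CHS at pH 8. Expect something like four-fifths to remain closed.

3. If uniformity matters, add a restraint that the closed geometry satisfies and opening would break. Residues 392 and 527 separate on priming, so S392C/A527C alone serves. Q532C lies along the direction of opening and is no substitute.

4. Subclassify the compact particles in three dimensions. Assign straight bundles with sealed apices to C, and kinked tips with cracked apices and weaker tether density to I. Then calculate the closed fraction. Antibody binding cannot replace this step, because the states may share epitopes.

5. Compare each mutant with wild type, and take native detail from wild type, since the disulfide distorts the 392 loop.

The expected proportion rests on limited evidence in detergent, and aggregated postfusion trimers can escape counting. Measure your own fractions and check the preparation for aggregates.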